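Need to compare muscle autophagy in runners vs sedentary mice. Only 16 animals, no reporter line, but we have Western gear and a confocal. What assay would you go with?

I'd use a colchicine flux assay with an LC3-II Western. LC3-II alone is ambiguous, because it rises with either faster autophagosome formation or slower clearance.

Split runners and sedentary mice into saline and colchicine groups, four each, ideally all one sex. With protocol approval, give 0.4 mg/kg intraperitoneally 48 and 24 hours before collection. For training effects, stop running 24 to 48 hours beforehand, and harvest everyone at the same time of day after the same short fast. Flux is the colchicine minus saline difference, compared through the interaction in a two-way ANOVA. Four per group will only detect large effects.

Colchicine usually raises LC3-II in fed mice, but not in every lab, so check in a few spare mice before committing your 16. If it doesn't, don't raise the dose, as 0.6 mg/kg can be lethal. Fasting during treatment may help, but needs its own approval and measures induced rather than basal flux.

Snap-freeze a muscle that running recruits, such as plantaris or quadriceps. Run 20 to 30 µg on a 15% gel, transfer to 0.2 µm PVDF, and normalize LC3-II and p62 to total protein. Freeze the other leg's muscle in chilled isopentane for confocal staining of LC3, LAMP1 and laminin. Treat puncta counts as supporting evidence, since endogenous LC3 staining is often weak.

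If you can't inject or pilot, or four per group is too few, incubate paired soleus or EDL muscles in oxygenated buffer for about two hours, one with lysosomal inhibitors and one without. That gives eight flux measurements per condition and better suits a single exercise bout, although incubation itself can alter autophagy.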